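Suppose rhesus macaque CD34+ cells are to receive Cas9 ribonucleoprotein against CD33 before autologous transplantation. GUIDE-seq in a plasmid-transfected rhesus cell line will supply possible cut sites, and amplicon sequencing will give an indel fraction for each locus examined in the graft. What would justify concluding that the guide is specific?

An edit is observed only if its locus is listed and its signal exceeds background. Thus, for an edited site:

P(observed) = P(listed) × P(detected, given listed).

Depth improves only the second factor. In human CD34+ cells, cell-line GUIDE-seq can leave the first too low: its hits can all be negative while sites found only by prediction carry indels. The same arithmetic governs macaques. Adding a second list raises the first factor, though not necessarily to one. So merge genome-wide homology predictions with the hits, and deep-sequence them all in replicate graft samples against the same animal's mock-treated cells.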